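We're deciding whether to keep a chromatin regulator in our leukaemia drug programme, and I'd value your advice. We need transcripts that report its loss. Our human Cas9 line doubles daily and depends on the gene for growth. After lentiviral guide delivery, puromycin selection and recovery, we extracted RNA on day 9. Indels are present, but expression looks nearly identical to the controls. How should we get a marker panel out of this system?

Collect RNA about two days after a new transduction. Your line needs this gene, so the survivors on day 9 are probably enriched for unedited alleles and harmless in-frame changes. Puromycin resistance and detectable indels do not establish loss of function. Even for dispensable genes, where day 4 is the starting point, an early response can be gone by day 7. Base no programme decision on the present data.

Use a fluorescent guide vector so that you can sort without waiting for drug selection. Add harvests on days 3, 4, 5 and 7, because experience elsewhere is mixed and a stable protein would delay your window. Blot for the regulator each time, and compare the fluorescent fraction with that in cells without Cas9. Settle on the earliest reproducible response that precedes dropout.

For the panel, run three guides separately, with eight replicates each and time-matched non-targeting and safe-locus cutting controls. Shortlist transcripts at FDR below 0.1 and absolute log2 fold change above 0.2. Keep those that hold across guides, neighbouring days and an independent repeat.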